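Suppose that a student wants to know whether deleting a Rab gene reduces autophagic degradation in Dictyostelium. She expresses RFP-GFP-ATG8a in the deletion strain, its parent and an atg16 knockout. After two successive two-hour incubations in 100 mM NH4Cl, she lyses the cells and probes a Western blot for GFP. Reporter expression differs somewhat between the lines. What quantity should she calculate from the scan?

The natural first choice is free GFP divided by total GFP signal. That assumes proteases separate GFP from both of its neighbours.

Consider what happens if they remove only ATG8a. A molecule of about 70 kDa becomes an RFP-GFP molecule of about 54 kDa, which accumulates while NH4Cl slows further digestion. Nothing reaches 27 kDa, so the free GFP score stays near zero however well autophagy works.

Let F and P be the background-subtracted anti-GFP signals at 70 and 54 kDa. Each molecule contains one GFP, so P approximates the cleaved pool and P + F the surviving total. It follows that:

Fraction cleaved = P / (P + F).

The division adjusts for reporter abundance. Completely digested molecules are invisible, so this is an index for identically treated strains and cannot give an absolute rate.

Support for this pattern is limited to one construct and treatment. She should verify that P also reacts with anti-RFP and declines without ATG16. If an autophagy-dependent free GFP signal G does appear, the expression becomes (P + G) / (P + G + F).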